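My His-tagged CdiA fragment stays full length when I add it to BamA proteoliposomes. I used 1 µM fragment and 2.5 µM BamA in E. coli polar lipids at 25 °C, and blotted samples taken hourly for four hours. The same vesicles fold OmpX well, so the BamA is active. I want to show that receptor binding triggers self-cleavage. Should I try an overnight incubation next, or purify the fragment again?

Reconstitute your BamA in DMPC before changing anything else. OmpX folding shows that the lipid suits BamA's catalysis, whereas CdiA apparently uses BamA as a docking site and enters the bilayer unaided. Even good CdiA stays uncut in polar extract. It needs saturated phosphatidylcholine with 10–14 carbons per chain, preferably DMPC's 14.

Use roughly 600 lipids per BamA, keep your concentrations and timing, and hold 25 °C steadily. Run protein-free DMPC alongside. Spontaneous cleavage in this thin bilayer should be only around 10%, easily distinguished from the 70% or so expected with receptor.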